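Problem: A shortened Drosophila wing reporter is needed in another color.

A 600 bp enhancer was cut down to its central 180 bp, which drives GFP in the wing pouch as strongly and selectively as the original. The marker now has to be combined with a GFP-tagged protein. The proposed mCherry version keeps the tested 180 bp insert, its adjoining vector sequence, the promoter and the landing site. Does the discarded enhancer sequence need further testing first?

Swap the fluorescent protein and proceed with the short enhancer. Sequence the plasmid, establish the line, and confirm that red and green overlap in discs carrying both reporters.

Extra testing matters when a working fragment is taken as permission to rewrite the ends of the complete enhancer. Replacement creates different spacing and junctions from removal, and can silence an otherwise active core. Here the fragment keeps the very surroundings in which it already works, so no such inference is being made. Describe it as sufficient for pouch expression in this vector.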